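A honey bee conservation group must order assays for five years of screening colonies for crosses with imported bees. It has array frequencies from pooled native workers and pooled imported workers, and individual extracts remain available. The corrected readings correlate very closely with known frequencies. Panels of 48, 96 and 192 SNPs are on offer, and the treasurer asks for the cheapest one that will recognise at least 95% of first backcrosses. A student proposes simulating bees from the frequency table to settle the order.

**1. Why might the student recommend too few assays?**

Pool estimates can exaggerate Fst, so each marker seems more informative than it is. Random error adds roughly its variance divided by between-population heterozygosity. A likely further cause is that rare shared alleles read as absent, making markers look fixed. An r² near 1 can conceal errors of several percentage points. Checking against reserved pools will not expose the problem, because they are measured in the same way.

**2. What should be done before comparing the panels?**

First, type some bees both singly and in pools, preferably bees not used for probe calibration. Calculate Fst against one unchanged comparison population using each version, across the genome and for each panel. The pooled value minus the individual value is the inflation.

Second, change pooled zeros to ε and ones to 1 − ε. Begin with ε = 0.025, and refine it from the true frequencies of alleles the pools missed.

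Third, for each resulting frequency f, sample from Beta(kf, k(1 − f)) with k = 200. Accept the first draw that is nearer than f to the other population's frequency. Accepting draws in both directions would merely add noise. Treat every wholly or partly pooled population, which here means both.

Fourth, recalculate each panel's Fst. Aim for a fall at least equal to its inflation, reducing k if necessary. Then simulate and classify the backcrosses.

Finally, repeat with populations that had no role in choosing the SNPs, since marker selection creates its own optimism.

**3. What can the treasurer be told?**

Order the smallest panel that still reaches 95% under these cautious assumptions. The shifted frequencies are not unbiased estimates, and the adjustment has been evaluated only on simulated hybrids. Testing bees of known ancestry would be a sensible check before committing five years of funds.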